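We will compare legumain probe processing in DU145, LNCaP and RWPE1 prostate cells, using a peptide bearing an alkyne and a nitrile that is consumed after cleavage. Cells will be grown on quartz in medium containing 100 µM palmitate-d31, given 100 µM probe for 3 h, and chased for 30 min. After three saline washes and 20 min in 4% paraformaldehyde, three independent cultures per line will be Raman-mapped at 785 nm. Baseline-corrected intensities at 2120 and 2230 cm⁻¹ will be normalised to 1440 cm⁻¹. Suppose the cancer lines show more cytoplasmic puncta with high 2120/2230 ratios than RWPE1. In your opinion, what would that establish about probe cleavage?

This result would not establish that the cancer lines cleave more probe, because the palmitate-d31 in the medium could produce the same puncta without any cleavage.

The intended reading is that the alkyne at 2120 cm⁻¹ persists while the nitrile at 2230 cm⁻¹ is consumed, so a high ratio marks processed probe. One might wonder whether the cells' own molecules contribute at these positions, but proteins, nucleic acids and ordinary lipids have essentially no bands in this region, and paraformaldehyde fixation adds none of consequence.

These cells, however, have been fed a fatty acid carrying 31 carbon–deuterium bonds per molecule. Its strong, broad C–D stretching bands peak near 2100 cm⁻¹ and overlap the alkyne position, while contributing much less at 2230 cm⁻¹. Cells grown in 100 µM palmitate will incorporate it into membranes and concentrate it in lipid droplets, which survive saline washes and fixation. Those droplets will appear as cytoplasmic puncta with high 2120/2230 ratios.

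The interference is also unlikely to be equal across the lines. Prostate cancer cells often store more lipid than non-malignant prostate cells, which would push the comparison in exactly the direction observed. Baseline correction does not remove a real overlapping band, and normalising both intensities to 1440 cm⁻¹ cancels out of their ratio. Three independent cultures would simply reproduce the overlap.

The experiment should be repeated with unlabelled palmitate or with none added. Cells given palmitate-d31 without probe would show how much of the present signal comes from lipid, and the existing spectra can be inspected for a broad C–D envelope in place of a narrow alkyne peak. If the excess of high-ratio puncta persists without deuterium and falls with legumain inhibition or knockdown, it would then support greater legumain-dependent cleavage in the cancer lines.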